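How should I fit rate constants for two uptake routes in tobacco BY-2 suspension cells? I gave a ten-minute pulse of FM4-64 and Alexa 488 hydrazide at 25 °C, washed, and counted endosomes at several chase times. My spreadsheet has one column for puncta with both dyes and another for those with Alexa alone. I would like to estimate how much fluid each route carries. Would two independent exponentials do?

First find out whether your columns represent two routes. BY-2 cells have walls, which may delay one dye more than the other. A single route would then produce Alexa-only vesicles while FM4-64 was still scarce at the membrane, and your fit would assign that delay its own flux.

Chill the cells, then hold them on ice with both dyes for about 45 minutes, so the tracers can penetrate while endocytosis is stopped. Try 2 mM Alexa and 10 µM FM4-64. Wash cold, confirm that there are no internal puncta yet, and warm. At chase times matching your warm series, calculate double-labelled puncta divided by all Alexa-positive puncta per cell.

If the Alexa-only column nearly empties, treat it as a probable staining or detection effect and drop the second route from the model. Otherwise, load for longer until overlap levels off, and check your sensitivity to faint FM4-64 before fitting two components.

These conditions rest on limited evidence from Chara, so test the timing and cold recovery in your line.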